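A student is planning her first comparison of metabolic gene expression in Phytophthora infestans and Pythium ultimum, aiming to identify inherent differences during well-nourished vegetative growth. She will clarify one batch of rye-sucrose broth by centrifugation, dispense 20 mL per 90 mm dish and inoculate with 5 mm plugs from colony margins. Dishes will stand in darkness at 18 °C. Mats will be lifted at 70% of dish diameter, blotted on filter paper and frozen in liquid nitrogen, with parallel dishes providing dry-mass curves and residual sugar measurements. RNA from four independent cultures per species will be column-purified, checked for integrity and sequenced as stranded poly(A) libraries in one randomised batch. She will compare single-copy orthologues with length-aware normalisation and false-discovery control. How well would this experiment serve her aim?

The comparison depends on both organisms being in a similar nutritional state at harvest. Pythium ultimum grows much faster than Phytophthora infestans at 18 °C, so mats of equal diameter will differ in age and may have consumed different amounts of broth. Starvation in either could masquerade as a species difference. Would her checks detect a nitrogen shortage? Neither measures nitrogen, and how early it runs short is known only from experimental findings in this medium, which are so far sparse. In shallow, still rye broth, free amino acids can halve by 20% surface coverage, and dry mass keeps increasing after they are exhausted. Her 70% diameter means 49% coverage, so she risks comparing two different responses to depletion.

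She should let measured amino acids set the harvest. First, she should save uninoculated broth and sample pilot dishes of each species from 10% to 80% coverage. After filtering and precipitating protein, she can measure the fraction remaining with an amino acid analyser. She should then harvest where about half or more remains, probably near 40 mm diameter, pooling small mats if necessary. Finally, she should assay every experimental dish and sequence only cultures matched between species within a preset window, for which 40–70% remaining is reasonable but untested.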